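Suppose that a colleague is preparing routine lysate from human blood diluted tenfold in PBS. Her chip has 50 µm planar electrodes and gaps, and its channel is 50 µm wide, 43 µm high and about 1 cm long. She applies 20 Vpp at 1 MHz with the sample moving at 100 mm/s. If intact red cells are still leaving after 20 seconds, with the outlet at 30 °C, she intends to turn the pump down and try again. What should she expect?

She should expect slowing down to work. At 20 Vpp, this channel and sample give visually complete lysis up to roughly 50 mm/s, and she would be running at twice that. Faster flow needs more voltage, so surviving cells are unsurprising.

Intact cells can give a false impression when a flow-through chip is tested with its pump stopped. Red cells can then settle on the electrode centres and escape lysis, though the evidence for that is thin. Her cells are moving throughout, so their survival means just what it appears to mean: the voltage is too low for the speed.

Her adjustment is the right one. She should let the chip cool, set about 30 mm/s and confirm that intact cells exit unpowered. With power on, the outlet should clear within about 20 seconds while cells still enter, and cells should return after switch-off. She must keep watching the temperature and stay well below 55 °C. Raising the voltage is the alternative if she needs the throughput, but otherwise she should simply slow the pump.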